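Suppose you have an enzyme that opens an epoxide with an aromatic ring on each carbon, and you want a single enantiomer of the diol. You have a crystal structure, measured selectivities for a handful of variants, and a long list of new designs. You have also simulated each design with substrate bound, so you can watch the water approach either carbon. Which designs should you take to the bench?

A quick tally of frames poised for attack could hand you the wrong enantiomer. With bulky or conjugating groups on the reacting atoms, counting these near-attack conformations can be as poor as tossing a coin. Why? Your simulated water stops about 2.8 Å from the carbon, but the transition state lies near 2.4 Å. The deciding clashes and orbital alignment seem to emerge in that last stretch, and running longer will not take you there.

So compute the two transition states themselves. Keep as many designs as you can afford, whatever their tallies. For each, carve out 300 to 350 atoms, covering substrate, water, catalytic residues and pocket lining. Protonate according to the mechanism, cap severed bonds with hydrogens, and freeze selected edge atoms.

Now optimize the reactant complex and both transition states with density functional theory, at B3LYP-D3(BJ)/6-31G(d,p), trying other substrate orientations too. At that level, get frequencies, zero-point energies and SMD solvation with a dielectric constant of 4. Add both corrections to 6-311+G(2d,2p) single-point energies.

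Subtract the wanted transition state's energy from the unwanted one's. That is ΔΔE, and your enantiomeric excess is roughly tanh(ΔΔE/2RT). You want a large positive gap, but look at the barrier above the reactant too, because a selective enzyme may be slow.

Then inspect the geometries. Do substituents hit side chains? Is the attacking oxygen within 2.7 Å of a ring hydrogen? Is the dihedral between the epoxide C–C bond and the attacked carbon's ring near zero? Is the attack angle near 145°? None of these explains every variant, so let energy decide.

Finally, this approach has had only narrow, retrospective testing. Before any new design, run your parent and known variants of both preferences, insist on correct reversals, and call gaps within your errors ties. Believe the direction more than the percentage.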